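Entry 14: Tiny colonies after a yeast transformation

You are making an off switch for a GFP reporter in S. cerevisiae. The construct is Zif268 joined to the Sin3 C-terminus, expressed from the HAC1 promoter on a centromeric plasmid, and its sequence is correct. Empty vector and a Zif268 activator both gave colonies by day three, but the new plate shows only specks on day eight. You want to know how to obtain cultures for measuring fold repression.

A nine-base site like Zif268's occurs by chance dozens of times in the yeast genome. An activator bound there may be harmless, whereas a corepressor could silence an essential gene. That explanation is inferred, but direct Sin3 or Tup1 fusions can stall growth even at moderate expression, so repeating the transformation is unlikely to help. Rebuild on TetR, whose operator spans 19 bases, and insert four tet operators into the reporter promoter. Choose Tup1, which represses more strongly than Sin3. Plate beside empty vector and look for normal colonies in two or three days.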